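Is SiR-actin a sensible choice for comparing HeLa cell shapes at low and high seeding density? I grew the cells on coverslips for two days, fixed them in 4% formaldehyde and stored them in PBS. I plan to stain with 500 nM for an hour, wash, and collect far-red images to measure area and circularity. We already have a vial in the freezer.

Yes, go ahead with the vial you have. The concern with SiR-actin arises in living cells, where it stabilises filaments and can alter shape. Live HeLa cells may develop blebs and aggregates after hours at low doses, or bleb sooner with verapamil, which is why the weaker-binding SiR-XActin is preferred for filming them.

Your cells were fixed before they met the dye. Their outlines are already set, and they cannot respond by blebbing or rebuilding their actin. Tight binding now works in your favour, because SiR-actin survives washing and is nearly twice as bright as SiR-XActin in fixed cells at 500 nM. There is no active efflux, so verapamil has no purpose.

Stain both sets of coverslips together, wash as planned, and acquire them with identical settings. Segment the cells, check a selection of outlines by eye, particularly where neighbours touch, and calculate circularity as 4π × area / perimeter². Keep the pixel size and outline smoothing constant, and compare the densities across independently prepared cultures.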